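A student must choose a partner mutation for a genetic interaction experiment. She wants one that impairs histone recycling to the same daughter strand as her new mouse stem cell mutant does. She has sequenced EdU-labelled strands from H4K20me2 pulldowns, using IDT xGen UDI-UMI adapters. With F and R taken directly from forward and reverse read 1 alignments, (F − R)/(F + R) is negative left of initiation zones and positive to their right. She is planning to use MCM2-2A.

**The adapters are xGen UDI-UMI, so what changes?** They reportedly read out the nascent strand's complement. She should use (R − F)/(R + F), because her formula exchanges leading and lagging.

**Which partner fits?** The corrected curve is positive on the left and negative on the right, so parental histones favour the lagging strand. That points to POLE4 loss.

**What should she check before editing cells?** The evidence for the inversion is thin, so she should process MCM2-2A with identical adapters and code. Its corrected H4K20me2 profile must show leading-strand bias.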